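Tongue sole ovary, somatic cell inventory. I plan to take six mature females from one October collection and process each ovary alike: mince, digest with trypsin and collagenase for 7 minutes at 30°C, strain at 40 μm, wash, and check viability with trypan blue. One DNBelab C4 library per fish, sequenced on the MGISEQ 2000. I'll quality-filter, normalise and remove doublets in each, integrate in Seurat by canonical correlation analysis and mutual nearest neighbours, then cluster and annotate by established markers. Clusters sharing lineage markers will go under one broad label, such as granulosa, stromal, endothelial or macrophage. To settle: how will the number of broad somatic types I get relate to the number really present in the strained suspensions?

Your count could be inflated if library differences survived integration and produced fish-specific clusters. To add a broad type, though, such a cluster would need a convincing lineage identity of its own. Your fish share a collection and protocol, and the remaining technical differences should be small beside those separating, say, macrophages from granulosa cells. A granulosa cluster split by batch or digestion stress still carries granulosa markers, so your labelling rule merges it back. Checking each label's markers within the individual libraries would confirm this.

In the other direction, a very rare population could be missed or absorbed into a close relative, such as theca cells into stroma, particularly where markers transfer imperfectly to tongue sole. Assuming roughly a few thousand somatic cells per library, a type at 1% would give you well over a hundred cells across the six, usually ample for a distinct lineage. This limit therefore mainly affects very scarce types and fine subdivisions. Cells lost during digestion or straining do not enter the comparison, since your reference is the strained suspension.

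I would expect your number of broad somatic types to match, or come very close to, the number in the suspensions. You will probably have more clusters than types before merging, and any discrepancy afterwards is more likely to be a missed rare type than an extra one created by batch. The plan is suitable as it stands.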